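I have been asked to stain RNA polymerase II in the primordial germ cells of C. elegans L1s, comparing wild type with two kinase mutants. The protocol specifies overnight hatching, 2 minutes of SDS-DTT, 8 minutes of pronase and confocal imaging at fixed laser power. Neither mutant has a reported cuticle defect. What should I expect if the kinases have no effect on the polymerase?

My readout needs something to travel across a barrier, and nothing in the protocol confirms that it gets there. Whenever passage is restricted, a delivery failure can pass for biology. I remember that lipid transfer between cultured cells can vanish when a porous insert separates them, possibly because large carriers can't get through, so that people wrongly infer a need for contact.

My traveller is the antibody, and my barrier is the larval covering. I can't count on three equal signals, then. A mutant that digests slowly could look dim, and I would credit its kinase with an effect it doesn't have.

Having no reported defect is no protection. Such strains can be ready at 7 minutes or need 15–30, and an occasional one resists all 30. The reason is unknown, so I won't guess which mine are. I'll put 1–2 µL from each tube under the dissecting microscope every few minutes, watching for more fragments and for single cells, which look like dust at 100×. As those increase, that tube gets 900 µL of L-15 with serum, regardless of the others. I'll note the times, check that somatic nuclei stain, and log any unopened, unstained strain as a failed preparation.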